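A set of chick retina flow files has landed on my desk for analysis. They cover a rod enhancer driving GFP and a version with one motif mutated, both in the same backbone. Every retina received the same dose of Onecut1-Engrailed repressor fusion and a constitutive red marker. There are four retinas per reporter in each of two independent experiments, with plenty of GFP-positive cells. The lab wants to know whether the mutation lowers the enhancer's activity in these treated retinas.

Seeing that fusion makes me think about when I would need an enhancer from an unrelated cell type. I'd need one if I were comparing the fusion with the repressor domain alone and claiming specific upregulation. Switching effectors can raise reporters broadly, so a candidate's fold change would have to exceed the unrelated enhancer's.

Here the effector never changes. Both groups received the same fusion at the same dose, and the question concerns activity under that one condition. There is no fold change between effectors for a general rise to inflate. The intact enhancer is already the right control for the mutant, so I'll make the ordinary comparison.

I'll apply identical gates to all files and calculate the percentage of red cells expressing GFP in each retina. Then I'll compare mutant with intact on log percentages, treating experiment as a block and retinas as the replicates. I'll report the ratio, its confidence interval, and the raw values. If the mutant is reliably lower, I'll conclude that the mutation reduces activity in fusion-treated retina.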